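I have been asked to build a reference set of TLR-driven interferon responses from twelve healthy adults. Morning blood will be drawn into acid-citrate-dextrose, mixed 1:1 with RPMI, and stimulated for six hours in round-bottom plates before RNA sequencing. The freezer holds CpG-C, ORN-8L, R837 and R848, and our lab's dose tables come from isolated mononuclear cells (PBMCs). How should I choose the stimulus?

I could simply pick by receptor, but then I would be borrowing a prediction from one kind of sample for another. A receptor tells me what a ligand can do once it arrives in working form. It doesn't tell me how that type of molecule behaves among everything that purification removes. Two of my options are oligonucleotides, and with either I might sequence twelve inflammatory responses and have no interferon reference.

In blood handled this way, CpG-C and ORN-8L can give mostly IL-1/NF-κB transcripts, without the interferon expected from PBMCs. The small molecules R837 and R848 do give interferon signatures. Plasma may interfere with oligonucleotides, but that is unproven, and other labs' results are mixed, so I need my own check.

I'll plan on R837, and pilot it alongside R848 and recombinant IFN-α. I'll also titrate both oligonucleotides in matched blood and PBMCs. Against each donor's unstimulated well, I'll score IFIT1, ISG15, MX1 and RSAD2 separately from IL1B, IL6 and TNF, counting twofold rises, before committing anything to sequencing.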